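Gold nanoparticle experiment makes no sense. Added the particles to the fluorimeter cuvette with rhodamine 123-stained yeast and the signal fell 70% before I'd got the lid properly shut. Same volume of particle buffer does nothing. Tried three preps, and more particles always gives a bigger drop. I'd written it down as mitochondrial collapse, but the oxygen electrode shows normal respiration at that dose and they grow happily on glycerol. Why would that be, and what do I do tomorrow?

The gold is almost certainly interfering with the light, and your mitochondria are probably fine. Spherical gold particles absorb very strongly around 520 nm, while rhodamine 123 excites near 505 nm and emits near 530 nm, so they remove light on the way in and on the way out. This inner filter effect is instant and dose-dependent. Gold can also quench dye that sticks to its surface. A real collapse should alter respiration and impair growth on glycerol, so amend that notebook entry.

Tomorrow, repeat the titration without yeast, using rhodamine 123 in the same buffer at a similar starting fluorescence. A comparable drop confirms the artifact. Then measure the absorbance of each particle dose at your excitation and emission wavelengths. In a standard 1 cm cuvette, the fraction of signal remaining is roughly 10^(-(Aex + Aem)/2), so an absorbance of only about 0.5 at each would explain your whole 70%.

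If the loss is much greater than predicted, suspect dye binding as well. Spin the particles out of the cell-free mixture and read the supernatant beside a dye-only sample treated the same way. Signal that returns was being masked, while signal still missing has gone down with the gold. You can correct modest inner filtering with that formula, but it won't correct binding and becomes unreliable at high absorbance.

To measure the potential properly, expose the yeast first, then wash twice at about 1,000 g for three minutes, which leaves dispersed particles in the supernatant. Stain afterwards and read at matched cell density. Include untreated cells and a depolarized control, starting with 10 to 20 µM CCCP, plus CCCP on gold-treated cells to show that they still have a potential to lose.

A pink or purple cell pellet means gold has come along. In that case, or if the readings remain ambiguous, use flow cytometry, which largely avoids absorption by the suspension, and keep the oxygen electrode as your independent check.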